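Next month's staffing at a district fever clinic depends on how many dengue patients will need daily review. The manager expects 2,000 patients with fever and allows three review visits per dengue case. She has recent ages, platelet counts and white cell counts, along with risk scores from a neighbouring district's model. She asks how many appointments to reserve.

Demand is 2,000 × 3 × π, so everything rests on the dengue prevalence π.

Each patient either has dengue or does not. If these groups have mean scores a and b, the overall mean is m = πa + (1 − π)b. Hence π = (m − b)/(a − b).

Without diagnoses, a and b must be borrowed from the neighbours. If unrelated local differences raise both by e, the estimate becomes π + e/(a − b). Supposing a gap of 0.3 and a rise of 0.03, the error is ten percentage points, or 600 appointments. Expectation-maximisation also assumes unchanged groups and is similarly vulnerable. Using m itself avoids the amplification but favours the neighbours' prevalence.

The way out is to observe π. Give n randomly chosen patients confirmatory tests, count k cases, and reserve 6,000k/n appointments. A 95% margin d requires n = 3.84π(1 − π)/d², so 400 tests limit sampling error to about 300 appointments either way. Budget for several plausible prevalences until results arrive, and resample when the season turns.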